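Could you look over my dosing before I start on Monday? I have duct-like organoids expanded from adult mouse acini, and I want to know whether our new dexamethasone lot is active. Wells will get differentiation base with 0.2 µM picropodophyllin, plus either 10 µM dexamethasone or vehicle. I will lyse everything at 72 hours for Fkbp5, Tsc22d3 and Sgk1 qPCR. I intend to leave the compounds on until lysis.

These two drugs trigger acinar redifferentiation early and hinder enzyme expression when left on beyond day 4, which is why eight-day cultures need them withdrawn. Your experiment ends at 72 hours, before that stage, so keep them on until lysis as planned.

Feed on days 0 and 2, match the solvent across wells, and normalize each target to a stable reference gene. Induction of your three genes over the vehicle wells will show that the lot has glucocorticoid activity. You do not need a washout arm.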